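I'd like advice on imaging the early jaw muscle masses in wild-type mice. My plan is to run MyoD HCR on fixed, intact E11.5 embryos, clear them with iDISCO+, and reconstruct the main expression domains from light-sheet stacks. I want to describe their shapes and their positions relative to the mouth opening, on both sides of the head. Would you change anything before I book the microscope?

Your plan suits the question. The trouble with whole mounts at this age concerns Scx, which is undetected in the jaw although fresh-frozen sections show it weakly in the face. That makes a blank whole mount a poor basis for dating a faint facial transcript. You are mapping the main MyoD domains, which standard whole mounts show readily in the E11.5 jaw, and an intact head preserves the spatial relationships you want.

Stage the embryos carefully, fix them as usual, and hybridize with your normal amount of MyoD probe. Take a no-probe embryo through the same processing so that you can recognize autofluorescence. After amplification and clearing, acquire stacks that cover both sides of the jaw and the mouth opening, keeping the settings consistent among specimens.

Segment the domains with one rule throughout, and measure their positions from the same landmarks in each head. Present the result as the MyoD pattern at E11.5 by whole-mount HCR. Go ahead and book the light sheet.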